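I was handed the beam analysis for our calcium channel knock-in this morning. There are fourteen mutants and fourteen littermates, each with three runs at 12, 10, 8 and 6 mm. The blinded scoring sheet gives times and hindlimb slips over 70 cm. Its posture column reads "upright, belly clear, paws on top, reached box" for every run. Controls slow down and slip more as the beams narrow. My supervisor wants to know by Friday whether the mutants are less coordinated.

Can I take these times at face value? They mislead when a struggling mouse drops onto its belly and hauls itself along about as fast as the others walk. Clasping the beam might also reduce its slips. That requires some animals to change how they cross, and the posture column shows that all of ours walked every run, even at 6 mm. There are no failures to account for either. The ordinary comparison is the right one.

I'll average the three runs for each mouse at each diameter and plot time and slips against width. Then I'll test genotype and its interaction with diameter, accounting for repeated measurements on each mouse and using a count model for slip totals. The controls found the thin beams harder, so the range seems suitably demanding.

Labs get mixed results on which widths reveal a deficit, so I'll check all four in our line. If the mutants are slower or slip more, I'll report poorer beam performance. If both measures are similar, I'll report that we detected no impairment.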